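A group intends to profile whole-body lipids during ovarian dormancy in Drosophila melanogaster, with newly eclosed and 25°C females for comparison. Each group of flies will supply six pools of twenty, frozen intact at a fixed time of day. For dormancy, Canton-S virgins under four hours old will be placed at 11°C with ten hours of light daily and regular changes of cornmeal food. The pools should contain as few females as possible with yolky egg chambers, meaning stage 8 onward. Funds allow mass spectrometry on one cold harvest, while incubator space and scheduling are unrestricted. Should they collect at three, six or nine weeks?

Females placed at 11°C within four hours of eclosion should start with previtellogenic ovaries, so yolk carried in from a warm start is unlikely. Virginity removes the stimulus of mating, regular food changes limit starvation, and a fixed freezing time handles daily lipid rhythms. What remains uncertain is how the ovaries change over weeks in the cold.

Three weeks is the tempting choice, because dormancy in this species is shallow and females may gradually escape it. Yet a clean three-week sample could reflect merely slow development, with yolk still to come. A yolky three-week sample would not condemn the later dates either, since chambers can begin taking up yolk and then degenerate, leaving fewer positive females at six or nine weeks. Slow escape favours the early harvest, while resorption could favour a later one. The balance may depend on this particular Canton-S stock, its food and the actual incubator temperature, and the stated conditions don't establish which will dominate.

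The lipid data would not expose a wrong guess. Abundant triglyceride could come from dormant fat-body stores or from a few females with developing eggs. Low triglyceride could reflect arrested ovaries or reserves run down with age. Once twenty intact flies have been extracted together, their ovarian stages are beyond recovery. However, only the mass spectrometry is limited to one harvest. Extra flies and dissections cost little, and there is room and time for them.

The group should therefore let the ovaries choose the date. They should rear enough females for all three ages, allowing for deaths, and at each age freeze six pools at minus 80°C while dissecting about fifty companions drawn from the same vials. Any female with a chamber at stage 8 or beyond counts as positive. The harvest with the lowest positive fraction goes for mass spectrometry alongside the comparison groups, with that fraction reported as its estimated contamination. If the ages cannot be distinguished, they should submit the three-week pools, which carry the least ageing and selection through mortality.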